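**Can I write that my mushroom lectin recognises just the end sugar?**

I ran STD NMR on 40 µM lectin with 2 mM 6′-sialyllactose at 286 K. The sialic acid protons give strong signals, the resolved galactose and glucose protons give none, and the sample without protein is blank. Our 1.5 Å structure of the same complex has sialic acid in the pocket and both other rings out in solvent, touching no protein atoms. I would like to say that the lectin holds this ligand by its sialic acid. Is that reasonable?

**Best answer**

Yes, go ahead and write that.

The time to hesitate is when missing STD signals are your only evidence that the inner sugars do nothing. A galactose can sit against a protein without showing up, because hydroxyl hydrogen bonds are not seen directly in D2O and the protons nearest the contact may be lost in overlap. You would then run the sialic acid methyl glycoside and the other linkage isomer to learn whether the galactose was needed.

Your structure already answers that concern. It contains the same protein and ligand, and it locates the galactose away from the protein surface. There is no hidden contact for the spectrum to have missed, and the solution and crystal data agree. You don't need extra ligands to support your sentence.

Make the usual epitope map by dividing each resolved difference signal by its off-resonance intensity and normalising to the strongest result. Leave overlapping protons marked as undetermined, and show the map beside the structure. Keep the claim to the ligand you studied, since a different linkage could point the chain in another direction.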